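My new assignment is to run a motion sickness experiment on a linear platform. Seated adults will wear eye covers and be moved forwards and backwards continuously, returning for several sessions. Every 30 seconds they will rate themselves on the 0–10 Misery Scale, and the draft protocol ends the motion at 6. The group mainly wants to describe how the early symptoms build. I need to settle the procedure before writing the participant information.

I should pilot an earlier stop and prepare for vomiting anyway. Six sounds gentle because it stands for mild nausea. Yet at about 0.3 Hz and 1–2.5 m/s², something like a quarter of adults will, in at least one of several sessions, retch or vomit within 30 seconds of giving that answer.

Could I see it coming from the curve? A flat stretch can precede the jump. The Oman sickness model won't warn me either, since under constant motion it always settles to a plateau.

We mostly need early symptoms, so I can afford to lose the nausea data. I'll end the motion at the first score of 5 or higher, or sooner if someone answers yes to a nausea question asked with each rating. Whether that prevents vomiting is still an open question. To check, I'll watch everyone for five minutes and then ask whether they felt nausea, when, and how strongly. If retching still occurs, I'll try 4.

Even a quiet pilot won't establish safety. I'm going with 5, a separate stop switch, vomiting stated in the consent form, and bags and wipes at the seat.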